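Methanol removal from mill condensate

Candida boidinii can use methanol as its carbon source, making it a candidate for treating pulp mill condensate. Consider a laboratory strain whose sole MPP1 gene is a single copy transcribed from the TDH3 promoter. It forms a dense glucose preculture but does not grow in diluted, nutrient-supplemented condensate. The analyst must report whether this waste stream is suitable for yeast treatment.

A verdict of inhibitory condensate could blame the water for the strain's defect. One TDH3-driven copy cannot match methanol-induced MPP1 expression, so expect weak target expression and no growth even on clean methanol. Test both media with a native-promoter complement, following growth and formaldehyde for several days. If TDH3 must stay, compare one to three copies against that control's induced transcript levels. Extra copies may permit slow growth without restoring normal regulation or formaldehyde clearance. Dosage evidence is sparse, so judge the condensate only with a strain verified on clean methanol.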